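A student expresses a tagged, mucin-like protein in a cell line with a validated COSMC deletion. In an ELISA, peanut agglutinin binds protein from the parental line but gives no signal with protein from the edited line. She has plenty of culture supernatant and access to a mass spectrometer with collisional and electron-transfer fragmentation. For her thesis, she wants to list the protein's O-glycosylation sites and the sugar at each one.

**Question 1. Which glycans should she look for, and why?**

She should look for Tn, which will probably dominate, and also for core 1. Her deletion removes a folding helper while sparing C1GALT1, the gene for the enzyme that adds galactose. Traces of core 1 can remain and be detected by mass spectrometry despite a negative lectin assay. Looking for Tn alone would make the protein seem uniform whether it was or not. Unassisted folding of the enzyme is one untested explanation, and experience varies between laboratories, so her own spectra must settle whether any core 1 is present. If her project depends on having none, she should switch to a C1GALT1 knockout and examine the resulting protein.

**Question 2. How should she prepare the sample and configure the search?**

She should isolate the protein by its tag or with Jacalin, which recognizes both structures. VVA enrichment favors Tn and could bias the answer. Her initial search needs variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, with mixed peptides permitted and as many modifications as there are sites. If she has not removed sialic acids and sees m/z 274.092 or 292.103, she should also include forms carrying 291.0954 Da for each NeuAc.

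**Question 3. What must she check before reporting the map?**

For each core 1 candidate, she should seek the HexHexNAc ion at m/z 366.140 and a precursor mass exceeding the all-Tn version by 162.0528 Da per galactose. Mass cannot distinguish one galactosylated core 3 from core 1 plus Tn on separate residues, so she needs electron-transfer fragments to position the glycans. Sites lacking that evidence remain ambiguous. She should then inspect the peptide data and any intact spectrum for leftover hexose increments. Since ionization depends on glycoform, any percentages she gives are estimates.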